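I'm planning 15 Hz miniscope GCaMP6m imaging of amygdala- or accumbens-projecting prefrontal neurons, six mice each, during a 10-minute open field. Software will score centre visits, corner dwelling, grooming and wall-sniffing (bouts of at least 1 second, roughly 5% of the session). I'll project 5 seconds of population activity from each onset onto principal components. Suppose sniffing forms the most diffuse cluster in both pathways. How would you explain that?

My first thought is that sniffing might be a variable state, with different walls and odours engaging different neurons. Before accepting that, I want to know how much of each window actually contains sniffing.

Five percent of ten minutes is about 30 seconds per mouse. With a one-second minimum, I'd guess roughly 10 to 20 bouts lasting one to three seconds. A five-second window would then be about 40 to 80% something else, such as walking, rearing, entering a corner or grooming. GCaMP6m's decay carries the sniffing signal on for perhaps a second, which doesn't fill that gap. So around half or more of each window could reflect whatever the mouse did next, easily enough to dominate the spread.

Would that affect all four categories equally? I doubt it. Corner dwelling and grooming tend to last longer and fill more of their windows. Centre visits can be brief too, but they usually involve a fairly consistent run back to the wall, whereas a sniff can lead to almost anything. Seeing the same pattern in both pathways doesn't reassure me, because both share the windowing and similar behaviour.

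I'd therefore explain the diffuse cluster mainly as short bouts mixed with varied subsequent behaviours, and I wouldn't yet infer heterogeneous coding of sniffing. I'd repeat the analysis using only the first second of every behaviour, with matched bout counts, and colour the original sniffing points by what followed. I expect the cluster to tighten relative to the others. Only excess spread that survives would suggest variable activity during sniffing itself.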